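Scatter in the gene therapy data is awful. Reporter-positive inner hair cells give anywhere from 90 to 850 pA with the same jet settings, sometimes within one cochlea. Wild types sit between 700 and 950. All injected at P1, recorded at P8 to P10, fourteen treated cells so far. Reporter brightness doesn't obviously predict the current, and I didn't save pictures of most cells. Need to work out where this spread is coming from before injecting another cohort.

The likeliest source is real variation in how well each bundle was rescued, but uneven stimulation needs excluding first. Your tight wild-type range suggests the rig is sound. However, settings that saturate a normal bundle may only partly drive a short or misoriented one.

Start with the fourteen recordings. If you used a sine wave, small responses with flattened peaks suggest fewer working channels, while rounded peaks suggest inadequate drive. Plot amplitude against cochlear position, age, series resistance, time since dissection and recording order, marking each animal. You will only see strong trends, but a decline through each session would suggest fragile bundles, calling for shorter sessions and more widely spaced cells. Injection quality alone is unlikely to explain differences between nearby cells.

Then use any remaining treated pups, or inject one pilot litter. Photograph each bundle before patching, align the jet with its axis at a fixed distance, and increase the drive until the current plateaus, provided the bundle stays intact. Any with extra or thickened rows may split before all their channels are recruited, so for those, keep the sine moderate and try an excitatory step between two identical bursts, looking for a larger second response. If the low values rise, stimulation contributed to the spread, and you should adjust it for each cell individually. Include untreated mutants, since 90 pA might be residual current with no rescue at all. Uninjected animals are safer controls than opposite ears, which vector can reach in neonates.

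If small saturated currents go with poor bundles, rescue may be arriving too late, so try P0 injection or a faster-expressing construct. If the bundles look good, suspect variable or still-rising expression. Reporter brightness can be a poor guide to protein in stereocilia, especially with separate promoters or dual vectors. Fix the recorded tissue, map your cells, and stain with phalloidin and an antibody to the therapeutic protein or its tag. Weak staining in low-current cells would justify changing the dose or promoter.

For a quicker survey, dip a spare treated cochlea in 3 µM FM1-43 for 10 seconds, or FM4-64 if your reporter is green. That shows how patchy rescue is across hundreds of cells, independently of the jet.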